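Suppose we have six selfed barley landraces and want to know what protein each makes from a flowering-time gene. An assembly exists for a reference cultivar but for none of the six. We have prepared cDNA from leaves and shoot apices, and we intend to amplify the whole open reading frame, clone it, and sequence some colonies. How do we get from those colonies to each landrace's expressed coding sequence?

A sequence's share of the clones reflects both its abundance and how well it amplifies. For transcripts A and B, the product ratio is roughly the starting ratio times (a/b)^c, where a and b are their per-cycle multiplication factors and c counts exponential cycles. A 10% advantage over 25 cycles distorts the ratio about tenfold.

Selfing does not guarantee one template. Duplicated first exons can splice onto shared downstream exons, giving different coding sequences behind different 5′ untranslated regions (UTRs). Then a and b depend on the forward primer, which can decide the majority. Neither replicates nor extra colonies change these factors, so we must vary the primer. The steps follow from this.

1. Search the reference for extra exon copies, even many kilobases upstream. Copies identical there may differ in a landrace.
2. From the outset, amplify every landrace with at least two non-overlapping 5′ UTR primers, one near the start codon and one farther upstream. Pair each separately with a common 3′ UTR primer, however strong the first band.
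3. Keep leaves and apices apart, since copies may be expressed differently, and clone every product size.
4. Sequence about twelve clones per primer, counting reactions separately. A form at amplicon frequency f escapes n clones with probability (1−f)^n, so 95% detection requires n = ln(0.05)/ln(1−f), or 29 clones at 10%.
5. Sort by coding sequence and UTR together, because a rare variant with its own UTR suggests another copy. Seek singletons among the other primer's clones.
6. Accept one sequence if both primers support it and nothing else recurs except splice variants. Otherwise, sequence the locus and upstream region, assign transcripts to copies or alleles, and report all confirmed forms.

To measure predominance, use 5′ RACE from a shared exon, which needs no gene-specific forward primer. Survey copies by copy-specific genomic PCR, confirm absences by sequencing, and test suspected loss of function by complementation. How often majorities reverse is unknown, and two agreeing primers can still miss a divergent copy.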